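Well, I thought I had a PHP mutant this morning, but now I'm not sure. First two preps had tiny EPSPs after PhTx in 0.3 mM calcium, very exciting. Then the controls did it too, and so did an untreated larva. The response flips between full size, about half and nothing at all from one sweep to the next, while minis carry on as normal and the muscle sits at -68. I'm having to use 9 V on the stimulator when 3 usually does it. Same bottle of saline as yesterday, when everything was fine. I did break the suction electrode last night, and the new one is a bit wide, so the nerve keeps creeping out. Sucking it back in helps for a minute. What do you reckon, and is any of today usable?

I reckon it's the new suction electrode. With a loose fit, most of the current leaks around the nerve, leaving the stimulus near threshold even at 9 V. Two motor axons supply the muscle, so you get a full response when both fire, roughly half when one does, and nothing when neither does. Normal minis and a resting potential of -68 mV say the muscle is healthy, and the brief improvement on reseating all but clinches it.

Make another electrode, or fire-polish this one until the nerve fits snugly, usually at an opening of around 10 µm. To get by this afternoon, leave the nerve long and suck in a loop to fill the tip. If it still creeps out, check the tubing and holder seal for an air leak. If it holds but still needs a high voltage, clear any bubbles, make sure saline reaches the internal wire, and check the return wire and any isolator battery.

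Test on an untreated control. Raise the voltage until you see both recruitment steps, then work at about 1.5 times the second threshold. You should be back near 3 V, with twenty consecutive responses showing no dropouts and no further growth when you turn it up. Some scatter is normal in 0.3 mM calcium, but jumps to half size aren't.

I'd exclude all of today's EPSPs and quantal contents with that electrode, including the first two preps. Don't rescue the big sweeps, because selecting by amplitude biases the very thing you're measuring. Resting potentials, input resistances and minis from stable, unstimulated stretches are usable, and the minis will tell you whether the PhTx worked.

Your mutant is still untested, so rerun it with and without PhTx, interleaved with controls. If its minis shrink and quantal content stays flat with both axons firing, while controls compensate, you can get excited again. Polish a couple of spare tips while you're at the forge.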